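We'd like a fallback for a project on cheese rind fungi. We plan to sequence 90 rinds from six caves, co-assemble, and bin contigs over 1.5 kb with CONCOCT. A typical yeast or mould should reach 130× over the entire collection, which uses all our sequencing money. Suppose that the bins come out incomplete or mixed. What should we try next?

Before changing the assembly, consider how little of your total falls in any one sample. Sorting objects by their profiles works when the profiles are measured well. When each entry amounts to a few chance hits, a method that ignores their origin as counts can pull related objects apart and put strangers together.

Your fungi average under 1.5× per rind. CONCOCT's pseudocounts and logarithms could deform the profiles of short contigs from minor species, and you might blame fungal repeats and abandon recoverable genomes. For fungi this is only a suspicion. Even for bacterial communities, labs disagree about how much it matters.

The possibility to test is that too many shallow samples are handicapping a coverage-based binner. Keep the assembly, tabulate raw mapped reads for every contig in every rind, and fit a multinomial mixture such as MetaGen, selecting the number of bins by BIC. This needs no new sequencing and can turn the large sample number to your benefit. Don't collapse all the rinds into one deep profile, since that erases the contrasts between species.

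Try both binners on reads simulated from known rind fungi at your depth. If sparse counts are responsible, the count model should recover them more accurately. Then compare the two sets of real bins using fungal single-copy genes.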